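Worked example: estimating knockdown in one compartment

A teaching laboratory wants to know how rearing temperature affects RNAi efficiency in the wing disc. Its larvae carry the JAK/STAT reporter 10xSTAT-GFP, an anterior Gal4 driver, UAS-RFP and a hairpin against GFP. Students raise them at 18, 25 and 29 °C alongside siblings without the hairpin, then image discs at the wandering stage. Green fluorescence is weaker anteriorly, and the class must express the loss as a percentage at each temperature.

An internal reference is suitable when the treatment leaves it unchanged. With this reporter, that condition fails if Stat92E or Domeless is depleted. JAK/STAT normally holds down expression of its ligand Unpaired, so anterior depletion produces surplus ligand that overstimulates the posterior and can alter its fate. Such experiments need each compartment compared with separate controls, or a truncated receptor that traps the ligand as it inhibits.

Here the hairpin targets GFP. It removes the readout while leaving the receptor, the transcription factor and the control of Unpaired intact. The posterior is therefore a sound reference, and the ordinary within-disc calculation applies.

1. Image hairpin and sibling discs from each temperature with the same settings, keeping the brightest hinge signal below saturation.
2. Make projections through equivalent depths of the disc proper, excluding torn or folded-over specimens.
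3. Locate the compartment boundary with RFP, and draw anterior and posterior hinge regions from anatomical landmarks.
4. Measure mean GFP in both regions and subtract background, estimated from discs without the reporter.
5. Calculate R = anterior intensity / posterior intensity for every disc.
6. Average R across siblings without the hairpin at the same temperature to obtain R0. This accounts for the natural asymmetry of the pattern.
7. For each hairpin disc, calculate percentage knockdown = 100 × (1 − R/R0).
8. Plot these percentages against temperature with means and confidence intervals, using one disc per larva.

Taking the ratio within each disc helps cancel differences in mounting and overall brightness. Report the result as loss of GFP fluorescence, since pathway activity itself has not been inhibited.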